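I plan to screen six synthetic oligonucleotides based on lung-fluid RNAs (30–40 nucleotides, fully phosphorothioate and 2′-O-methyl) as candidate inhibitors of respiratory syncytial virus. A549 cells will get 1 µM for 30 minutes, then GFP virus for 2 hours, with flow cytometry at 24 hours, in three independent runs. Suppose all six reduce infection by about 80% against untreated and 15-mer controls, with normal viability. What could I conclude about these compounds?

I'll follow the oligonucleotides from the tube onward. With these modifications they should survive the incubation largely intact. Without transfection, little will reach the cytosol in 30 minutes, so most will stay in the medium, bind cell surfaces or enter endosomes. That puts them where they could obstruct viral attachment or entry.

Could the backbone itself be responsible? Quite plausibly, since long phosphorothioate oligonucleotides bind proteins avidly, and RSV attachment is sensitive to polyanions. Six different sequences working equally well while a 15-mer fails would fit an effect of length and chemistry. That could account for all the activity, which would matter greatly if I were claiming that natural lung RNAs protect against RSV. But I am screening these synthetic molecules as inhibitors, and their backbone is part of what they are. Inhibition through it is still inhibition.

Next I follow the virus to the GFP count. Could I be losing infected cells or merely dimming the reporter? Either would have to remove four-fifths of the positive cells. Normal viability argues against killing on that scale, and six different sequences with little cytosolic access are unlikely all to silence GFP. At 24 hours, I am mostly counting first-round infection.

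I could conclude that all six compounds inhibit RSV infection of A549 cells by about 80% at 1 µM when given beforehand, without evident toxicity, probably at attachment or entry. They merit dose-response testing. Claims about their particular sequences or the natural RNAs would need length-matched scrambled and unmodified versions, respectively.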